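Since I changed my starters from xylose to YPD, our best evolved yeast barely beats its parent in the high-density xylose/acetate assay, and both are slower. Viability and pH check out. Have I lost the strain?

Probably not. The likeliest explanation is the starter change itself. Glucose in YPD represses the xylose pathway in native xylose fermenters, and even engineered Saccharomyces can come out of it poorly prepared for xylose. At high density the cells barely grow, so they depend largely on the transporters and enzymes they arrived with, and acetate makes rebuilding those harder. That would slow both strains and hide an advantage that depends on xylose induction. Xylose starters test the fully induced rate, while YPD starters also test the switch from glucose, and evolution can improve one without the other.

To check, streak the evolved strain and parent from frozen stocks and grow each in both YPD and your old xylose medium, ideally in triplicate. Include your current working culture of the evolved strain too. Harvest at the same growth stage while sugar remains, wash twice, and pitch equal biomass into the usual assay. Sample at about 0, 2, 4, 8 and 24 hours, since early xylose rates will show the effect best. If xylose starters restore both the speed and the gap, your strain is intact.

A second possibility is starter age. YPD cultures usually run out of sugar sooner, so the same overnight schedule may now give you stationary cells, with a different biomass per OD unit. Measure residual sugar and dry weight at harvest, and collect earlier if needed.

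Real loss of the trait is less likely, because it wouldn't explain the slower parent, but it can happen after repeated passage without selection. In that case, the frozen stock will perform after a xylose starter and the working culture won't, so replace the working culture. If neither performs, test several colonies from your earliest stock or the archived evolved population on xylose plus acetate, and refreeze the best.

If you need YPD for biomass and only want the induced rate, try washing the cells and giving them 4 to 6 hours in aerated xylose medium before the assay, extending to overnight if necessary. Keep the YPD data, too, because an advantage that depends on preculture is a useful clue to what evolved. For ranking strains, use both starters, since a different isolate may win after glucose. Favor the glucose-grown ranking if your process has cells consuming glucose before xylose.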